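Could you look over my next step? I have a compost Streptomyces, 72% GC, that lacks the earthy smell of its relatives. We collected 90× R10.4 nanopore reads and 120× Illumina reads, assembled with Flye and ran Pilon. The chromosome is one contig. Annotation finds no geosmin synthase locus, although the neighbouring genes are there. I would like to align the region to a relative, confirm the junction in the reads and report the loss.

Go ahead as you propose. I would hesitate if this assembly had been built on an Illumina graph, as in hybrid SPAdes or Unicycler. At extreme GC, gaps in that graph can remove entire clusters despite deep PCR-free sequencing and plentiful long reads. Above 70% GC, a tenth of the genome or more can vanish, although hybrids can be almost complete at 30–68%. The remedy is an independent long-read assembly, polished as needed and aligned to the hybrid.

You used Flye, which builds its contigs from the long reads. Your Illumina data only corrected them, so there were no short-read gaps to inherit and you need not reassemble.

1. Align the relative's locus and flanks to all your contigs at the nucleotide level, since a frameshift could hide the protein.
2. Map your raw nanopore reads to the relative. Labs have mixed experience with assembly completeness, so this direct check is worthwhile.
3. If reads join the flanks and none specifically cover the locus, report it as absent.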